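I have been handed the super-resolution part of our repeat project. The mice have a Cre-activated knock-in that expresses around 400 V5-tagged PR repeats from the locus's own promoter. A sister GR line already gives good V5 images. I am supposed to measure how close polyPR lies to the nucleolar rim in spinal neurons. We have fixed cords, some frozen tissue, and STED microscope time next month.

This request assumes a nuclear protein, but that picture comes from short, overexpressed PR. With our length and promoter, I may see nothing above wild type. The GR images only tell me that the V5 antibody works. Anti-PR is no guaranteed rescue, because it too needs enough exposed epitope in fixed cord.

So I will start at the freezer. I will compare the lines by quantitative RT-PCR, priming across their common upstream exon junction and within V5. Matching RNA would still leave protein uncertain, which makes the lysate essential. I will homogenize in RIPA plus 2% SDS, sonicate, spin at room temperature for 20 minutes at 13,000g, and run a PR sandwich immunoassay beside wild-type and GR samples.

Little evidence exists across designs, so I will try both stains on a few sections. Distances are worth measuring only if signal beats wild type. If the extract is positive and the slides are blank, I will release the booking and write "expressed, localization unknown." I know of no demonstrated staining fix.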